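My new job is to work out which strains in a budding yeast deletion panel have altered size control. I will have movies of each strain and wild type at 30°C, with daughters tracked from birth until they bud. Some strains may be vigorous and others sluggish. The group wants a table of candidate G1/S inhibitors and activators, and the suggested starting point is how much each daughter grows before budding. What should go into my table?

Growth before budding combines how fast a cell grows with how long it waits, and I need to separate them. Wild-type daughters of one birth size wait about equally long on average in media giving 86–124 minute doublings. Slow ones just bud smaller. A volume score could therefore hand me false inhibitors, and slow growth could also hide a real delay.

My main column will be G1 minutes relative to wild type, calculated as the difference in medians within each shared birth-size bin and averaged over bins. I need bins because small newborns wait longer. Size-matched gain goes in the next column. I'll collect at least 100 daughters per strain, and at least 300 for confirmation.

What if something doubles more slowly than 124 minutes? The timing pattern isn't established there. I'd compare size-matched wild-type durations in our usual medium and one matching that strain's rate, and count minutes as confounded if they moved.

Otherwise, I'll list shorter G1 with reduced gain under candidate inhibitors and longer G1 under candidate activators, setting aside very slow strains that wait longer yet gain less. Reduced gain alone earns no entry.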